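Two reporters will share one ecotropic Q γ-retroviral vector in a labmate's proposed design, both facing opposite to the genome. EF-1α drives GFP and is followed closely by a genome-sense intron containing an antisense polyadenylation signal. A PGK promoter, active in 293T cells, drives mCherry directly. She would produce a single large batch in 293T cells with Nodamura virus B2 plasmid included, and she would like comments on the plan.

Compare recipes before scaling up. Prepare three matched sets containing vector alone, vector plus B2 at half the transfer plasmid's mass, and vector plus equivalent empty CMV plasmid. Titer on mouse cells below 25% positive, as positive fraction × cells seeded ÷ mL.

In ecotropic Q from 293T cells, B2 lowers titer when the inverted EF-1α cassette carries this transcript-stopping intron, yet it helps cassettes lacking one. Her PGK promoter is unblocked, so either effect could prevail. She should add B2 to the large batch only if it outperforms vector alone.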